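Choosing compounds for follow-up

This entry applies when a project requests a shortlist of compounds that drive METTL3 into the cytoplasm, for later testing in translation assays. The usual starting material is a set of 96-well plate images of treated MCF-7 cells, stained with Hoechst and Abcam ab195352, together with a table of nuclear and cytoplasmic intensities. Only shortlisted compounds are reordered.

1. Stain replicate plates with Proteintech 15073-1-AP before ranking. Despite passing knockdown tests, ab195352 barely stains cytoplasmic METTL3, so true hits can appear inactive.
2. Titrate against depleted cells in both compartments, because background mimics cytoplasmic protein.
3. Confirm a cytoplasmic gain against fractionation and, ideally, tagged METTL3, because this advice rests on one laboratory's evidence. Either antibody suits the blots.
4. Rank by the fall in background-subtracted nuclear-to-cytoplasmic ratio, requiring increased cytoplasmic signal, because nuclear loss alone also lowers the ratio.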